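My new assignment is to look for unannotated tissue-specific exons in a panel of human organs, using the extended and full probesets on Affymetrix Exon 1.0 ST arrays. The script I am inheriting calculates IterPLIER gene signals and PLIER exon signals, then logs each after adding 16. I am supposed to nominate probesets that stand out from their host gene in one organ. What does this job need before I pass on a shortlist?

I need to be sure that standing out from the host gene means something. With core probesets on this array, the inherited combination ties splicing calls to expression. About 90% of significant exons are called skipped where the gene is up, and about 95% are called included where it is down. I cannot assume the same figures for extended and full probesets, so I have to measure the behavior in my own data.

The stakes are clear, though. An apparently included exon is exactly what I am hunting, and I could end up nominating probesets merely because their host gene is low in that organ.

My main decision is to begin with RMA for both genes and exons, leaving the log2 output without an offset. It eliminates the skew for core probesets, which makes it the sensible starting point here.

I will remove probesets that are undetected throughout the panel, since speculative exons often give only background. That is ordinary housekeeping. Expression filtering does not cure the core-probeset artifact, and neither does a tougher p-value.

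For each organ against the rest, I will calculate splicing index = probeset log2 change - host gene log2 change. I will correlate that index with the gene change, keeping core, extended and full annotation classes apart so that one cannot hide another. Within each class, I will count significant skipped and included calls for up-regulated genes and again for down-regulated genes.

If a coefficient gets near -0.4 or goes past it, and the counts lean heavily in opposite directions, I will put that class's calls aside even though they came from RMA. If it stays within about 0.1 of zero and the counts are broadly even, I will keep them. A significant p-value on a tiny coefficient will not alarm me.

My shortlist will come only from classes that pass, and each nominee will get RT-PCR linking it to a known neighboring exon.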